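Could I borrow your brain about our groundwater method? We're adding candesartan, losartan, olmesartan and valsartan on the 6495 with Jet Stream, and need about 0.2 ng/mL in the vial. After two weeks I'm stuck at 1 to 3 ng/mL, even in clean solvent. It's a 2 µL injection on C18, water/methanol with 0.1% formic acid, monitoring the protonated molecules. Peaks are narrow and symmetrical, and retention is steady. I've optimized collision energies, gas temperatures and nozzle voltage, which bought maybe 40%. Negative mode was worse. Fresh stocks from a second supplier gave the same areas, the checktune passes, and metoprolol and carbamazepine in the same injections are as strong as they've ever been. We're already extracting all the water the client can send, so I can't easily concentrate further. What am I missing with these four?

I'd suspect the formic acid. Replace it with 1 mM ammonium fluoride (toxic, never mix it with acid), staying in positive mode. On a Jet Stream, most sartans can give about ten times the signal this way, roughly what you need.

The gain varies by compound, so compare 5 ng/mL replicates with each additive, flushing between them and widening the windows for retention shifts. Recheck your other analytes, which may not benefit.

If that isn't enough, run a full scan of about 500 ng/mL through the column, then work through these:

1. Look for sodium and potassium adducts, 22 and 38 above each protonated mass. The sodium adducts are m/z 463 for candesartan, 445 for losartan, 469 for olmesartan and 458 for valsartan. If they're substantial, make fresh mobile phases in bottles that haven't seen detergent, adding 2 to 5 mM ammonium formate if you stay with formic acid. Try acetonitrile as well, since it often gives fewer adducts.

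2. If fragments such as m/z 207 or 235 dominate, or everything is weak, suspect breakup or poor transmission in the ion funnels. The 6495's fragmentor is fixed, so step the high and low pressure iFunnel RF voltages, which a passing checktune doesn't optimize for your compounds.

3. If the strong standard responds well but dilutions fall off disproportionately, suspect adsorption. Compare fresh, unfiltered dilutions in 50% methanol in glass and polypropylene.

Whichever additive you use, 2 µL leaves plenty of room. Try 20 µL in about 20% methanol, watching olmesartan's peak shape. That could give nearly tenfold without more groundwater. Confirm both gains in a spiked extract, because suppression can increase too. If you're still short, a trapping column would let you inject most of the extract.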